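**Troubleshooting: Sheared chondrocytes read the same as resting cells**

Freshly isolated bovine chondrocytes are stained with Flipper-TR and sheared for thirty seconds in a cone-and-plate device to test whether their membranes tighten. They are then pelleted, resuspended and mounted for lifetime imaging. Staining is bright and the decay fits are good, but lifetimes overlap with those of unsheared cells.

The cells may be relaxing during handling. Stain them alive, then fix immediately after shear in 4% paraformaldehyde for 15 minutes at room temperature. The longer lifetime of a stretched membrane can persist through fixation, so mounting can follow afterward. Compare against unsheared cells fixed the same way.

Retention is unproven in chondrocytes, so also fix stained cells in full-strength PBS and while swollen in half-strength PBS. Swelling should give the higher reading. If it does not, draw no conclusion from the overlap, and shorten the delay or image live during shear.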